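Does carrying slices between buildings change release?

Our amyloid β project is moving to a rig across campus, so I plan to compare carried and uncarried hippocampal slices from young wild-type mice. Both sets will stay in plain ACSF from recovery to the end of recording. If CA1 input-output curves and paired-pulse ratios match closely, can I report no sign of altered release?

Best answer: A paired-pulse ratio reports release indirectly, through AMPA receptors that can desensitize or saturate. That matters when hippocampal slices receive low doses of amyloid β oligomers, which can raise release without moving the ratio. Labs get differing results there, so anyone applying oligomers should check release by imaging.

Your slices are wild-type and see only ACSF, so there is no oligomer effect to hide. Divide the second slope by the first and compare the groups as usual. If ratios and curves match, report no sign that the journey alters release.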